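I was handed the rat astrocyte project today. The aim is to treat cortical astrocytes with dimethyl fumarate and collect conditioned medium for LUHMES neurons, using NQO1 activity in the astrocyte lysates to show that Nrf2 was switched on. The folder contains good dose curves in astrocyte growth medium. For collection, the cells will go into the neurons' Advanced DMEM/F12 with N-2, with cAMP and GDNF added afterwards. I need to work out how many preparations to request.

Each fold change will come from dividing a treated lysate by a vehicle lysate that sat in the same medium, so anything the medium does is hidden. In human astrocytes, this base can push Nrf2 to an apparent ceiling without neurons, cAMP or GDNF, and Keap1-directed drugs can stop working altogether in co-culture. I should be prepared for about 1-fold, which more preparations would not improve. The evidence is narrow and may not extend to rat cells, so I will check.

First, I will seed astrocytes alone at the planned density in growth medium, our collection medium and Neurobasal/B-27, matching the intended exposure time.

Second, each gets vehicle or 40 µM dimethyl fumarate for about 30 hours. I will dilute the strongest lysates to make sure the assay is still linear.

Third, I need two ratios. B is vehicle in the test medium divided by vehicle in growth medium, and F is treated divided by vehicle within a medium. With a fixed ceiling, F should be roughly the growth-medium F divided by B. High B with F near 1 would suggest saturation.

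Fourth, since NQO1 has other regulators, I want to see any baseline rise disappear with Nrf2 siRNA and persist with non-targeting siRNA.

Fifth, if it is saturated, I will replace the base before dropping supplements. The responsible ingredient is unknown, and neither N-2 nor serum withdrawal appears to explain it. Neurobasal/B-27 comes first, although its support covers only astrocytes alone with 20 mM added KCl. Standard DMEM/F12 with N-2 is my fallback, with drug responsiveness still uncertain.

Finally, I will pick a medium with B near 1 and F intact, then confirm that the neurons differentiate in it and that induction holds under real collection conditions. That effect and its variance will determine my request.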